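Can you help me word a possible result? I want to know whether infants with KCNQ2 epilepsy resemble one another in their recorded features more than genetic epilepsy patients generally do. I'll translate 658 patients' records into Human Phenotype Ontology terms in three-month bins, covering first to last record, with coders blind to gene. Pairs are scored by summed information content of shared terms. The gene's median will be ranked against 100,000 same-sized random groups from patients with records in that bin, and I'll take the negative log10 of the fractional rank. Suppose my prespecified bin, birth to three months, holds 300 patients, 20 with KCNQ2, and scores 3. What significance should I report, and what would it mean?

Let's first undo the logarithm. A score of 3 means a fractional rank of 0.001, so, counting from the most similar end, about 100 of the 100,000 random groups matched or exceeded the KCNQ2 median. That is an empirical one-sided p-value, with simulation error of roughly 10%. Because we specified the gene and bin beforehand, it needs no correction for other ages.

Could the number of patients with records at this age manufacture the score? It could if we drew comparison groups from all 658, since patients without early records would drag their similarity down. But we draw groups of 20 from the same 300 patients, so record availability and group size are matched. Bin size affects our power, but does not itself inflate significance.

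We should also ask whether fuller records raise a summed score. They can, and KCNQ2 infants may have more terms because their seizures usually begin in the first week. However, shared early seizures are part of the resemblance we are asking about, and blind coding limits gene-driven annotation. Documentation habits alone are a less likely explanation, and our claim concerns recorded features.

We can write: "From birth to three months, the 20 patients with KCNQ2 epilepsy were more similar in their recorded features than random groups of equal size drawn from the 300 patients with records at that age (one-sided permutation p ≈ 0.001; 100,000 draws; prespecified comparison)." This means that about one random group in a thousand would be at least as alike. To convey how large the resemblance is, we should add the observed and random-group medians and the main shared terms.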